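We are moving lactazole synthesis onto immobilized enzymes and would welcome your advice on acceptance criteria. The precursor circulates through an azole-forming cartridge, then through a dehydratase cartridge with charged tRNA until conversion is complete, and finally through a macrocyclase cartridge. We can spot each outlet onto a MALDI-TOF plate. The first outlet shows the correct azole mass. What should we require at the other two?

Your plumbing keeps the macrocyclase away during dehydration, which has the same effect as adding it last to a tube. The final outlet should therefore contain mostly Dha4-lactazole, one water short of the natural mass, however good the first outlet looks.

Make outlet two your decisive measurement. Five serines remain after azole formation, and all can react, so anticipate a shift of about −90 Da. Native processing would require −72 Da. For outlet three, take the neutral mass at outlet two, remove the leader amide and 18.011 Da, and add a proton. MALDI gives mainly singly charged ions, so inspect approximately m/z 1383.4, 1401.4 and 1419.4. The middle one is native. Use MS/MS to place the extra dehydration.

Merging cartridges two and three would probably swing the product to 1419.4, because ring closure could then overtake a slow, normally dehydrated serine. If you need native material, try one mixed bed holding all the enzymes. Immobilization may alter their relative rates, so run a soluble, everything-together reaction alongside it and verify both against an authentic standard.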